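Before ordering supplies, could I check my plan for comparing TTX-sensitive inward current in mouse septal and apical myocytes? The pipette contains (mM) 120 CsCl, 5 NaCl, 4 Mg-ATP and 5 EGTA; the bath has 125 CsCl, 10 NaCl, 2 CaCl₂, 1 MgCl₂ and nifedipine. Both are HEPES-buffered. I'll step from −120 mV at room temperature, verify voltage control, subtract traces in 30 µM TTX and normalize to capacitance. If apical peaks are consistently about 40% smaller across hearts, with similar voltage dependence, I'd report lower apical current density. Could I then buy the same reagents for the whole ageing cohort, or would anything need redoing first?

With 10 mM sodium outside and 5 mM inside, reversal should be near +18 mV, leaving a manageable inward current around the expected peak. Your ATP is the magnesium salt, so it adds no hidden sodium load. Cesium permeates sodium channels only very weakly and is nearly symmetrical here, so I can't see it creating a regional difference.

Nifedipine can inhibit sodium channels somewhat at higher concentrations, but both regions receive the same exposure, and holding at −120 mV should minimize block that depends on inactivation. External calcium also causes some block and shifts gating, again in both groups. Similar voltage dependence and verified control make a gating shift or clamp error an unlikely source of a 40% gap.

Then there is the subtraction. Cardiac sodium channels are relatively resistant to TTX, but 30 µM should block roughly 95% of their current, and differences in the small remainder couldn't plausibly explain your effect. TTX often comes with citrate, which binds calcium and would be present only in the blocked traces. At the usual proportions, though, that means a few tenths of a millimolar against 3 mM total divalent ions. With L-type channels inhibited and potassium replaced, any resulting subtraction error should be small beside the sodium peak.

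Finally, capacitance includes T-tubule membrane, which may vary with region or age. That could help explain a density difference, but your claim is about current per unit capacitance, so it would stand. Consistency across hearts also argues against one poor isolation being responsible.

I'm fairly confident that nothing needs redoing. If you see that result, report lower apical TTX-sensitive current density under these conditions and order the same reagents for the ageing cohort.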